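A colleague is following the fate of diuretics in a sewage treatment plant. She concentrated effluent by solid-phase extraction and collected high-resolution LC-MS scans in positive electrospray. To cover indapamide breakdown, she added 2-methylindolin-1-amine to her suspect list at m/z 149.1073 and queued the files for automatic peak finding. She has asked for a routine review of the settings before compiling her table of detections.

The entry needs changing before any absence is reported. This aminoindoline is easily dehydrogenated, and much of its signal may sit at [M+H−2H]⁺. She should reprocess with 147.0917 as the lead ion and treat 149.1073 as optional confirmation. Any hit needs a standard's retention time, since the corresponding aminoindole could also be in effluent and protonates to an ion of identical formula. How widely this ion pattern holds is uncertain, so she should spike fresh standard into effluent extract and see which trace reliably stands further above the noise.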